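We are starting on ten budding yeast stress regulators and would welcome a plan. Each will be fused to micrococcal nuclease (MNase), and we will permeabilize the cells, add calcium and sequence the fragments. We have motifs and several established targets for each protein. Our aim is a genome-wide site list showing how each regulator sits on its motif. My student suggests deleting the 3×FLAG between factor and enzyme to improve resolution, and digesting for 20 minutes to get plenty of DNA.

Keep the FLAG segment and sample much earlier. The epitope provides most of the linker, and removing it can leave a bound factor unable to cut, probably because its terminus is too far from DNA. Even fusions that still work may cut no more sharply.

1. Build the common cassette with about 33 mostly hydrophilic residues before MNase, comprising eight vector-encoded residues, 3×FLAG and a few joining residues.
2. Examine each regulator's domains and tag the end held nearest the DNA. This is your best route to directional cuts. If a tail or another domain intervenes, expect that both flanks may be cut, and consider the opposite end.
3. Let your student try short versions only beside long ones, protein by protein. Lengthen any expressed but inactive fusion before declaring it unbound. The default comes from a few yeast proteins, with length and composition confounded, so it may not be optimal.
4. Call sites and orientation about 30 seconds after calcium addition. Use strong motif matches (p < 0.001) for orientation, as weak ones can lack asymmetry.
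5. Treat 20 minutes as optional, and confirm late, poor-motif peaks by an independent assay. Their meaning is disputed. They may be stray cuts in open chromatin near true sites, which free MNase would not exclude. Put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.
6. Multiply fragment-end counts by genome size divided by mapped fragments, and subtract a free nuclear MNase control normalized identically. Align by motif strand and average each base across 100 bp windows.
7. Look for enrichment at established targets over random regions, roughly tenfold or more, and then compare flanks. One-sided cutting indicates orientation, while symmetry leaves it unresolved. Cuts inside a bipartite motif may simply mark an exposed spacer.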